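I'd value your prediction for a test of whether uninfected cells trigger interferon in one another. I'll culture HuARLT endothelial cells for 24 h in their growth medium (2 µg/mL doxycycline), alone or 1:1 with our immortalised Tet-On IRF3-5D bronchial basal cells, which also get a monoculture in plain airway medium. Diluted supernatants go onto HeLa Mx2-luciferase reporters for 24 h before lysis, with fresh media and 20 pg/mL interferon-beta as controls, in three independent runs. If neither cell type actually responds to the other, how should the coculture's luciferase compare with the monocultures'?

Comparing a coculture with monocultures assumes that the shared medium does nothing important to either partner, so that the only new thing each encounters is the other cell. With ordinary cells, doxycycline would fit that assumption well enough. It is not an appreciable interferon inducer at 2 µg/mL, and in HuARLT cells its job is to drive the immortalising genes that keep them proliferating.

Your basal cells, however, carry their own doxycycline switch, and it controls IRF3-5D, a constitutively active phosphomimetic that turns on interferon-beta without infection or any upstream signal. Tet-On systems are typically near full induction at roughly 0.1 to 1 µg/mL, so your endothelial medium is ample, even if diluted by half. The basal cells should begin making interferon within hours of entering the coculture, while those in plain airway medium stay uninduced. Having half as many of them in the mixed well would do little to offset that switch.

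Neither of the other controls would expose this. The endothelial monoculture has doxycycline but no IRF3-5D, and fresh medium only tests whether the drug acts directly on the reporters, which is unlikely after dilution.

So even if neither cell type responds to the other, I expect the coculture to give much more luciferase than either monoculture, quite possibly exceeding your 20 pg/mL control depending on dilution. The endothelial monoculture should sit near background, and the basal monoculture near it or somewhat above if the promoter leaks. Add a basal monoculture in the same doxycycline medium, with the same number of basal cells as the coculture, which should reproduce most or all of the signal. To test communication itself, wash out doxycycline well beforehand and run every condition in one doxycycline-free medium, or use basal cells lacking the construct.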